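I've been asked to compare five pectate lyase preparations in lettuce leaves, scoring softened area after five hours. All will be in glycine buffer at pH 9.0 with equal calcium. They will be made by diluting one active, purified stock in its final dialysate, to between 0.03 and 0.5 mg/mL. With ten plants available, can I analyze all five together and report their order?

Five samples in one solution makes me ask whether the solution could dictate their order. That requires samples with different working ranges. Distinct lyases often have them, so one pH can let one enzyme macerate a leaf while leaving an equally capable one almost idle.

These tubes, however, all hold the same protein. Dilution changes its amount and leaves its pH preference alone, so the buffer cannot favour any tube.

I'll keep the glycine throughout and put every dose, plus dialysate as the zero, on each plant in randomized positions. Then I'll fit one curve of softened area against dose, with plant as a block, and report the order as a dose response at pH 9.0.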